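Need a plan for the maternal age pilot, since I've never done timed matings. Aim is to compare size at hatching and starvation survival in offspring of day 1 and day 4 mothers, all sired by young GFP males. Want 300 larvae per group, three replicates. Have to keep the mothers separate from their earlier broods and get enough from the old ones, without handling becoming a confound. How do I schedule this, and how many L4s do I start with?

Per replicate, I'd start 40 L4s for the young group and 150 for the old, staggered so both lay on the same day. That assumes only three to five usable larvae per old mother in a short collection, plus losses, so check the yield with 20 mothers first.

1. On day 0, pick the old group's L4s. Keep them at 20°C and transfer daily to leave their broods behind.
2. On day 2, pick about 400 L4 males with a homozygous, integrated GFP marker visible in L1s.
3. On day 3, pick the young group's late L4s. That evening, mate both groups overnight on small lawns, with ten mothers and 20 males per plate.
4. On day 4, move mothers to fresh plates at equal density for six to eight hours, then remove them.
5. Collect the eggs, wash off the bacteria identically, and hatch without food. Measure GFP-positive larvae from hourly hatch collections, and starve the rest at equal density, scoring only GFP animals.

Repeat on three separate dates. Count non-GFP larvae toward density, since crowding affects starvation survival. If bacteria carry over, bleach both groups' eggs briefly.

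Old mothers will have selfed first and had more transfers, so pick gently. If their yield is low, add mothers or extend both collection windows equally.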